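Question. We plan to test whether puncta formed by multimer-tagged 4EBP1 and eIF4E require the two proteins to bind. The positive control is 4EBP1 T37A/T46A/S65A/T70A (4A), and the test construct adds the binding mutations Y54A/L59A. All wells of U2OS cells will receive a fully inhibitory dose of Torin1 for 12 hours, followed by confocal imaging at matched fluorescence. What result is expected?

Model answer. A few substitutions are being used to lock a protein in one state, and such changes often leave some of the original behaviour. The yeast kinase Cdc5, for instance, still reaches chromosomes after losing its phosphate-gripping residues. Likewise, 4A can remain partly restrained by mTORC1, probably through other sites. Labs differ on this, so anyone using it as a fed-cell maximum should check its Torin1 response.

To mislead, however, that restraint needs active mTORC1 somewhere in the comparison. Here it is inhibited in every well, and any puncta that 4A gains merely strengthen the positive control.

Proceed with 4A as planned. Expect abundant puncta in that line and few with Y54A/L59A, score the percentage of cells with more than ten, and read a fall to background as dependence on binding.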